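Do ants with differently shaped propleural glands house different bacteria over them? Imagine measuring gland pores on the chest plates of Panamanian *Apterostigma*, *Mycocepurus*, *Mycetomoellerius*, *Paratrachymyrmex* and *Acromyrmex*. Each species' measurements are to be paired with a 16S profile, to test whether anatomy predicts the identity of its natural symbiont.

Most people would begin by grinding up workers from laboratory nests. Consider what enters that tube. For any bacterium,

whole-ant copies = plate copies + gut copies + copies elsewhere.

The gland hypothesis concerns the first term, which the sum cannot determine. *Acromyrmex* and *Paratrachymyrmex cornetzi* have abundant plate *Pseudonocardia*, whereas lower attines carry it in the gut with little or none on the plates. Both arrangements give positive totals. The bacteria even cluster together at 97% 16S similarity, so the terms must be separated by dissection.

Next, write

captive plate community = wild plate community + changes in captivity.

The last term cannot be assumed to be zero. Captive *Mycetomoellerius zeteki* can bear *Amycolatopsis* not found on wild plates, probably picked up indoors. Whatever its origin, preserving ants at the nest removes that term.

Finally, culturing reweights bacteria by their growth on agar, and reagents can add DNA.

Therefore, collect newly emerged workers and foragers in the field, sequence plates and guts separately without culturing, run blanks, and compare gland shape with the plate profiles alone.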